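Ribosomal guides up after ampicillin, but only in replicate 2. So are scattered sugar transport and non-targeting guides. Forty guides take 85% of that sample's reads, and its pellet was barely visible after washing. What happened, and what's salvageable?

Replicate 2 almost certainly went through a bottleneck. Ampicillin lyses cells, so the survivors make a tiny, loose pellet, and you probably lost most of it during washing. The few cells left founded the sample, which explains why non-targeting guides rose too. Ribosomal knockdowns can protect against ampicillin by slowing growth, but this sample can't show that.

There are three places the diversity could have gone, likeliest first.

1. Cells were lost in the wash. If you plated before and after, the counts will show it. Next time, collect survivors on a 0.2 µm filter, or destroy the drug with beta-lactamase and skip the spins.
2. The kill was deeper in that flask. Survival depends strongly on growth phase and stationary cells carried over in the inoculum, so compare starting ODs and culture histories, and standardize both.
3. Too little template entered the PCR. Quantify the remaining DNA and amplify two fresh aliquots separately. If the same forty guides dominate, the loss happened before PCR and deeper sequencing won't help. If the winners change or diversity returns, remake the library with more template and fewer cycles.

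Unless that rescues it, drop the treated replicate 2 sample and report why, since normalization can't restore missing guides. Its input and untreated samples are still usable if their distributions look normal. Analyze the other replicates after checking that their non-targeting guides stay tight, and require several agreeing guides per gene. If only one replicate remains, treat its hits as candidates for individual kill curves.

Before repeating, run a pilot through the entire wash and size the culture to leave at least 100, preferably 500, viable survivors per guide. For 10,000 guides at 0.1% survival, that means treating one to five billion cells, plus an allowance for handling losses. If that volume is impractical, shorten the exposure. Freeze half of each recovered sample, and wait for the colony counts before paying for sequencing.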